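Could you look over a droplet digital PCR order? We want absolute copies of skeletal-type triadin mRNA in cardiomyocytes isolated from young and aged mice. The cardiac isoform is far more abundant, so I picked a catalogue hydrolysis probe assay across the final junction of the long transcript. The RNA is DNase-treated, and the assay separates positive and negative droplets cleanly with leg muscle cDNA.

Change the assay before ordering. In mouse heart, the internal promoter for the antisense RNA Trdn-as also fires in the sense direction, making an RNA that joins an unannotated first exon to triadin's remaining 3′ exons. It carries your junction, so its droplets would be counted as long mRNA despite the probe. Put the forward primer upstream of that promoter, in shared sequence around exon 8, and the reverse in skeletal-specific exons around 9–10, with the probe across a splice junction. Report the counts as skeletal-type triadin, since they can include TRISK51.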